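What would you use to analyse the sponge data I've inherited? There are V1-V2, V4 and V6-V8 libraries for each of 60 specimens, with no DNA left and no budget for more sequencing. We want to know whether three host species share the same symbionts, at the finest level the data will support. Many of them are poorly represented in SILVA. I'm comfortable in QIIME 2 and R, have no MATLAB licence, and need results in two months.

I'd run DADA2 in QIIME 2 on each region separately and compare exact sequence variants, which needn't be in SILVA. Make V4 primary for comparison with the Sponge Microbiome Project, and use the others to confirm or split shared types.

Classify with SILVA, removing organelles but keeping unclassified bacteria and archaea. In R, compare prevalence by host, then run PERMANOVA with a dispersion check, accounting for site. Require perhaps ten reads in three specimens per host, since cross-talk mimics sharing. Repeat at 99% and 97% clustering to reveal related, host-specific lineages. Identical variants still don't prove identical strains.

Sidle combines regions without MATLAB, but depends on close references, so I'd only try it on well-represented groups if time remains.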